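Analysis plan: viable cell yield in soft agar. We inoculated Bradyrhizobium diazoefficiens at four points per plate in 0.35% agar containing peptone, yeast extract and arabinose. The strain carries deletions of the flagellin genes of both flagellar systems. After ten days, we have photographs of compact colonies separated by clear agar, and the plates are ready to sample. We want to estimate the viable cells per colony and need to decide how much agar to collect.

Counts in soft agar reflect both where cells travel and where they multiply. Swimming cells can move beyond the visible front without producing obvious turbidity. With motile B. diazoefficiens, clear agar 4 mm out can hold about 10⁷ CFU/ml, so collecting only visible growth leaves cells behind.

Our strain makes no flagellar filaments and cannot swim. Its cells spread by growing outward from the inoculum, so the visible outline is a suitable collection boundary. We will use ordinary whole-colony counts, with no outward transect or correction for surrounding cells.

1. We will excise each colony through the full agar depth, leaving a small cutting margin.
2. We will homogenise it in sterile diluent and record the total suspension volume.
3. We will plate tenfold dilutions as triplicate 20 µl drops and count after about five days.
4. We will calculate CFU per colony as mean count × suspension volume in ml ÷ (0.02 ml × dilution of that suspension).

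We will average colonies within each plate and report the mean and variation across independent plates.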